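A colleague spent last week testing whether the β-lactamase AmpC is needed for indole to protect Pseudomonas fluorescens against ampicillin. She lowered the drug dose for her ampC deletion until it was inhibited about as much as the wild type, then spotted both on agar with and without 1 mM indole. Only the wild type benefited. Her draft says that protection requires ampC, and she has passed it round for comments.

Reusing the wild type's indole dose is customary, but it misses protection that a mutation has moved to another concentration. She should test both strains at 0, 0.1, 0.25, 0.5 and 1 mM, enclosed separately, with and without their matched ampicillin doses. If the mutant stays unprotected, she should add 0.05 mM, 2 mM if tolerated, and nearby drug doses. Reproducible rescue anywhere rules out a strict requirement. Her claim needs a flat curve that complementation restores. Meanwhile, the draft should say that protection was not detected at 1 mM.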